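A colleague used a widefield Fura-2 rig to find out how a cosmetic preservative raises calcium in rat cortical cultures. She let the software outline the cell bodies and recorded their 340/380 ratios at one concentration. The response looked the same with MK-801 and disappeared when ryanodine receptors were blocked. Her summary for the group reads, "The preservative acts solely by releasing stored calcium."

The word "solely" could dismiss substantial NMDA receptor influx. Both inhibitors were judged in store-rich somata, which can miss entry elsewhere, probably in neurites. Taking ratios does not fix that. She should repeat the treatments at several concentrations, analyzing somata, neurites and total cellular area separately. Because the neuritic location is unproven, she should also count ten-minute ⁴⁵Ca uptake with and without MK-801, subtracting matched controls. Blocked uptake would implicate the receptors. Meanwhile, she can claim only that the somatic rise depends on stores.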